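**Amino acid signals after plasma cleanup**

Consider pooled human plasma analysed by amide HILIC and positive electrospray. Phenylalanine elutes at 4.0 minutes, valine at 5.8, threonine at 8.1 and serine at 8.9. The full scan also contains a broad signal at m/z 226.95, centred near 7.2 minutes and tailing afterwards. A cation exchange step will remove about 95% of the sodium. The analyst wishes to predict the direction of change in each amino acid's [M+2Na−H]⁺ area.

The telling detail is that threonine and serine elute behind m/z 226.95, a sodium formate cluster that marks the sodium band. That band supplies sodium for adducts, but it also suppresses ionization, almost completely at its apex.

Reason from adduct area ∝ recovery × ionization efficiency × adduct fraction. Predicting four decreases considers only the last factor. Behind the band, efficiency can recover greatly while residual sodium still forms adducts.

Therefore predict **increases for threonine and serine**, a decrease for early, less polar phenylalanine, and possibly no change for valine. The evidence is narrow and does not distinguish polarity from retention, so the sizes must be measured.

Compare absolute areas in matched desalted and precipitated-only extracts, treating adducts and protonated ions separately. Then infuse labelled amino acids after the column while injecting each extract and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 for every ion. Where desalting lifts a negative adduct trace at the analyte's retention time, relief from suppression probably outweighs the loss of sodium.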